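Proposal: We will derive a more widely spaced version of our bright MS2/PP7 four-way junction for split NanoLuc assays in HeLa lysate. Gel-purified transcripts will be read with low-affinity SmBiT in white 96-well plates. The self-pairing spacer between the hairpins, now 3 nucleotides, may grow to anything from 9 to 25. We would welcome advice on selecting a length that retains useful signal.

Review: The usual objection, that the luciferase halves will assemble without RNA, is largely met by your choice of SmBiT. I am more concerned that the adjustable part is helical. Adding to a helix is like adding stairs to a spiral staircase: each one changes the direction in which you step off. Parts that must touch fall out of alignment and then come back into it.

The hairpins carry your enzyme halves around in this way, so the cautious, short end of your range is likely to be the darkest. Trying only those lengths would suggest that the tag can't be widened.

Count from your 3-nucleotide reference, allowing two added nucleotides per base pair and 33 degrees per pair. An 11-nucleotide spacer, which adds 8, behaves as about a half turn, and you should expect background even with flexible protein linkers. A 21-nucleotide spacer, which adds 18, behaves as about a full turn and gives reduced but real signal. Orientation is the probable cause, and the conversion is approximate. Please fold and test the odd lengths from 3 to 25 at matched RNA amounts, expecting to select one near 21.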